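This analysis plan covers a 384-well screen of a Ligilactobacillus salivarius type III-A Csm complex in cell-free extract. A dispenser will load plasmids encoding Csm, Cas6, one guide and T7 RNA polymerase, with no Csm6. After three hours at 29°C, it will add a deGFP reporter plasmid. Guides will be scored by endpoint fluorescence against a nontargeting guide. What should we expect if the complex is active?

The three-hour gap before reporter addition could leave an active complex showing no repression. Without Csm6, pre-expression can erase repression by L. salivarius Csm. The cause is unknown, and the evidence comes from one working guide in one extract, so we will check it in ours.

The primary screen will instead dispense all plasmids together, at 1 nM Csm-Cas6-guide plasmid, 0.5 nM P70a-deGFP and 0.2 nM P70a-T7rnap, with 0.5 mM IPTG. Guides will cover several positions, including early transcript sites without an anti-tag, a flank that pairs with the crRNA tag.

After 16 hours at 29°C, relative expression will be calculated as (targeting − blank)/(nontargeting − blank), using a mix-only blank. A template-strand guide will check RNA specificity, and any claim of cleavage will require Csm-free and catalytically dead controls.

If the screen is negative, we will run the best candidate and the nontargeting guide under both schedules, in triplicate with one lot of mix, inspecting raw signals alongside ratios. If both fail, we will try more guides and measure RNA cleavage before reporting inactivity.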